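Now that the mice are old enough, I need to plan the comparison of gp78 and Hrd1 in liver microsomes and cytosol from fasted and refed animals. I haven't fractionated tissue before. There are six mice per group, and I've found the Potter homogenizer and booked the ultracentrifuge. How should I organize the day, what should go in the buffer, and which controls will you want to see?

Run two days with three mice per group each day, alternating groups and killing at the same hour. An overnight fast with or without six hours of refeeding is a reasonable start. Practise on spare liver first.

Use 250 mM sucrose, 20 mM HEPES pH 7.4 and 1 mM EDTA, with fresh protease and phosphatase inhibitors. Add 10 mM N-ethylmaleimide, without DTT, if you want to preserve ubiquitination.

Snap-freeze a piece of each liver, then rinse and mince 300 mg in 2.7 ml of ice-cold buffer. Give it about ten strokes at 500 rpm and save some homogenate. At 4°C, spin successive supernatants at 1,000 g for 10 minutes, 10,000 g for 15 minutes and 100,000 g for an hour. Collect the cytosol from beneath the fat, wash and respin the microsomes, then resuspend in 300 µl and freeze aliquots. Allow six hours. Refed microsomes will sit on a glassy glycogen pellet, which you should leave behind.

I'd want calnexin, GAPDH and VDAC across equal tissue equivalents of every fraction, including the early pellets, where some ER ends up. Both ligases are integral membrane proteins, so cytosol should be essentially blank. If either appears there without calnexin, repeat with 10 µM of the p97 inhibitor NMS-873 in the buffer before claiming a cytosolic pool, since extraction after lysis is possible, though unproven for these ligases. Compare all twelve microsome samples on one gel, normalized to total protein, and check homogenates to distinguish abundance from recovery. Phospho-S6 will confirm refeeding. Denature at 37°C for 30 minutes, since boiling can aggregate both ligases.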